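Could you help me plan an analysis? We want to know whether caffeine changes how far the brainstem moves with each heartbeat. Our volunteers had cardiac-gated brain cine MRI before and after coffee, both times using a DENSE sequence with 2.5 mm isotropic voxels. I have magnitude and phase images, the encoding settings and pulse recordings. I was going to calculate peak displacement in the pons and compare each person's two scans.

Your plan is sound. Voxels coarser than about 1.8 mm can inflate displacement when phase-based optical flow infers it from changing image brightness, possibly because fluctuations in mixed tissue and fluid are read as movement. Your DENSE sequence encodes displacement directly in the MR signal phase, so that inference never takes place. Go ahead with the standard analysis.

First, remove background phase using your sequence's reference data, and unwrap the phase where necessary. For each encoding direction, calculate u = Δφ/(2πk), where Δφ is the corrected phase in radians and k is the encoding frequency in cycles per millimetre. This gives displacement in millimetres.

Next, outline the same region of the pons in both scans, excluding noisy voxels and those bordering fluid, as you normally would. Average each component over the region, calculate the vector's magnitude, and take its peak across the heartbeat.

Finally, report the mean within-person change with a confidence interval. Report heart rate alongside it, since that can also affect pulsation. You have no need to rescan or rescale.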